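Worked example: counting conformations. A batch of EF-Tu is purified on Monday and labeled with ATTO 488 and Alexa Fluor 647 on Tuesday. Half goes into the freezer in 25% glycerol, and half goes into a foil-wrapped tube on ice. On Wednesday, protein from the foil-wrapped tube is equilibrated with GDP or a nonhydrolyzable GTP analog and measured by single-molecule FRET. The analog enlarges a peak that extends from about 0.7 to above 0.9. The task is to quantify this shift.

The measured molecules came from the tube kept on ice, one day after labeling. This matters because labeled EF-Tu that has been frozen and thawed sometimes contains an extra population at efficiency 0.9–1, which can merge with the compact peak. Even flash-freezing in glycerol does not reliably prevent it. Wednesday's sample never underwent that treatment, so the ordinary analysis applies.

Select bursts from molecules carrying both dyes, apply the usual background and detection corrections, and fit each histogram with an open and a compact component. Calculate the compact fraction as the compact area divided by the sum of both areas. Subtract the GDP value from the analog value to obtain the shift, and estimate its uncertainty from independent repeats.

Retain the bursts above 0.9. A compact state centered near 0.8 produces some such bursts because each molecule yields a limited number of photons, and removing them would undercount that state. These data need no storage correction or replacement sample. The half in the freezer would need its own check only if someone later thawed it for use.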